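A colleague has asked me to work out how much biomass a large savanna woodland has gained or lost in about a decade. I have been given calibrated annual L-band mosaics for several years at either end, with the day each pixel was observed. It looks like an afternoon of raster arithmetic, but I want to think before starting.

A quick subtraction would have me reporting wet overpasses as tree growth or loss. Regressing out soil moisture might not rescue it, probably partly because the provider has already altered path brightness.

So I need change rates for every early year against every late year. I'll distinguish path combinations by acquisition gap, compare them within overlapping neighbourhoods several paths wide, and reject the persistent outliers. In each period's composite, a year will count in proportion to its pairs left standing at that pixel. Afterwards, I'll look for lingering straight edges.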